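Protein purifiers expect that excluding oxygen will protect a sensitive complex. Yet formate hydrogenlyase, a bacterial enzyme, sheds a loose subunit when purified in an oxygen-free atmosphere containing hydrogen, possibly because hydrogen weakens its attachment.

Cytometrists similarly trust Accutase, a reputedly gentle enzyme mixture for detaching cells. Long, warm digestion nevertheless lowers the macrophage marker CD11b, probably by clipping it, while brief room-temperature treatment spares it. Both supposedly safe procedures cost something vulnerable.

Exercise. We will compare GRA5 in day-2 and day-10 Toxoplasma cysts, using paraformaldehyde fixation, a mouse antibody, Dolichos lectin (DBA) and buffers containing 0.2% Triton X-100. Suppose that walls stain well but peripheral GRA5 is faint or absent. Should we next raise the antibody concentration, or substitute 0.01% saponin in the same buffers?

Solution. Both options leave a weakly held target in an extracting reagent, and no probe can detect what has left. GRA5 matches the subunit or CD11b, and saponin is the reassuringly mild treatment. Because older cysts are known to be more detergent-sensitive, the substitution would rescue young rims while still stripping many mature ones, creating apparent relocalization.

As with Accutase, cut the time. Treat fixed coverslips with 0.01% saponin for 10 minutes, rinse it away, and complete the staining without detergent. The price is that DBA will not label day-2 walls. Recognize those cysts by transmitted light and a bradyzoite marker, and prepare a second coverslip at each age with continuous saponin to display the wall.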